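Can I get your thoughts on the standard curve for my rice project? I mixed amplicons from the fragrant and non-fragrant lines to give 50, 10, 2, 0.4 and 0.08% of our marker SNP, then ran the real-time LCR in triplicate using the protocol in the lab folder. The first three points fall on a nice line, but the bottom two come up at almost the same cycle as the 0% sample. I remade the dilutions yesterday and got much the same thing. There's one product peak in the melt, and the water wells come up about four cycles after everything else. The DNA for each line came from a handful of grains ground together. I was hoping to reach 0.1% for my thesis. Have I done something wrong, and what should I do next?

Your dilutions are probably fine. You've hit a background floor, and since water comes up four cycles later, most of it comes from the 0% template. There are three likely sources:

- My first bet is that your 0% line contains some marker allele. One heterozygous grain in 50 contributes about 1%, enough to hide both bottom standards. Extract from single seedlings, confirm their genotypes by sequencing, and make new amplicons with a proofreading polymerase.
- The probes may be ligating on the wrong allele. Try raising the ligation temperature by 1 to 3 °C, then shortening the hold or halving the ligase. Keep any separate fluorescence read as short as your cycler reliably allows too, since false ligation may continue there even above the probes' predicted Tms.
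- Marker amplicon may have got into your 0% stock. Remake it with fresh reagents and filter tips, away from finished reactions.

All three can give the same melt peak, so run your old 0% beside new amplicons from three or four individual plants at equal copy number. If the new ones come up later, the old material was impure and you can rebuild the curve. If nothing shifts, work on the ligation and read steps. A sequence-verified clone makes a useful extra negative.

Reaching 0.1% is plausible, but check that it separates cleanly from about ten 0% replicates before claiming it. If it won't, try digital PCR or gap-LCR, though the latter may not lower the limit. Meanwhile, keep the bottom two points out of your fit.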